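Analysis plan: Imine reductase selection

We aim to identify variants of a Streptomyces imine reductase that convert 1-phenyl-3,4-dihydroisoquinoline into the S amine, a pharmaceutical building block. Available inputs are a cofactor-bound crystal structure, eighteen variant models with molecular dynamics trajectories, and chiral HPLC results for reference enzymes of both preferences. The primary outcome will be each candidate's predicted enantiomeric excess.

Because the reacting carbon bears aryl groups, near-attack counts may miss clashes and conjugation that emerge only during hydride transfer, regardless of sampling. We will therefore optimize both competing transition states in 300–350 atom active-site clusters using B3LYP-D3(BJ)/6-31G(d,p). Final energies will combine 6-311+G(2d,2p) single points with zero-point and SMD (dielectric 4) corrections. Candidates will be ranked by ΔΔE = E(R) − E(S), with ee ≈ tanh(ΔΔE/2RT). As this approach rests on limited hydrolase evidence, it must first recover the reference enzymes' opposite preferences. Unvalidated counts will exclude no candidate.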